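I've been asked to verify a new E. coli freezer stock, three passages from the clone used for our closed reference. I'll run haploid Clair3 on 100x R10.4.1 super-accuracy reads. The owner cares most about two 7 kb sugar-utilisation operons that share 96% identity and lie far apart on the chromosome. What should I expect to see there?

Paired sequences raise the possibility of mistaken placement. If a sample's copies are thick with differences from the reference, their reads can fit the wrong copy, and the resulting mixture can hide real SNPs from Clair3.

But where would that dense variation come from? Three passages should leave few mutations, if any, in the entire genome. Meanwhile, roughly 280 positions distinguish these operons, and a stray new SNP won't outweigh them during alignment. These are ordinary repeats, which Clair3 handles well with such reads.

I expect even coverage and no calls in either operon. I'll run the pipeline unchanged and, if that's what comes out, report that both match the reference.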